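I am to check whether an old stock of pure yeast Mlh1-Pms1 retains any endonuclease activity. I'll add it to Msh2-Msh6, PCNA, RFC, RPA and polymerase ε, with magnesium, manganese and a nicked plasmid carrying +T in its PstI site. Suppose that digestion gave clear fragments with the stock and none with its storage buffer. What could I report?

I would be reading bands by size, which merges any products of equal length. That misleads when only one of those products supports the claim. In a measurement of repair it matters: PstI nicks the insertion-free strand of unrepaired DNA, and an Mlh1-Pms1 nick nearby on the other strand creates fragments without synthesis. Estimating repair therefore takes a control missing only polymerase.

But my question is whether the stock can still nick. Fragments from repair initiated by Mlh1-Pms1 say that it can, and so do fragments from its nick meeting PstI's. I may well have both, and no proportion between them changes the answer.

I'll run the two tubes as planned, digest them identically and compare lanes. If fragments appear only with the stock, I'll report that it retains activity.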